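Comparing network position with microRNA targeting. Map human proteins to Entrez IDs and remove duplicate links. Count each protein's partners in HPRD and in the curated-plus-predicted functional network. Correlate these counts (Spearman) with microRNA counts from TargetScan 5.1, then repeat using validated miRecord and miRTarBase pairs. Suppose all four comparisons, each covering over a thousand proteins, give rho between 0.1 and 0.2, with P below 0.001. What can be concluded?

I picture one gene's products in a cell. Its mRNA leaves the nucleus and is sampled by microRNA-loaded Argonaute, mostly along the 3′ UTR, while its protein meets partners elsewhere. Neither count captures any particular minute of that life. Each pools possible encounters across tissues and conditions, so I am comparing catalogued binding partners with catalogued regulators, and learning little about how strongly the message is repressed.

My first worry is that many of those encounters never happen, since both predictions and networks contain false links. Could chance alone give this correlation? With a thousand proteins, the standard error of rho under independence is roughly 0.03, so 0.1 to 0.2 lies about three to six standard errors from zero. Random false or missing links scramble ranks and generally weaken a correlation. To create one, the errors would have to favour the same genes on both sides, so I can dismiss noise alone.

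Shared attention could do that, because a famous protein accumulates both reported partners and validated microRNAs. It could matter at this effect size, especially for HPRD against the validated pairs. But TargetScan scores sequence and conservation regardless of fame, and the association persists there at a similar size, so attention is unlikely to explain everything. A long, conserved UTR also offers more sites and may tend to belong to a well-connected regulatory protein. That would help explain the association without making it false.

I would conclude that better-connected human proteins tend to be targeted by more microRNAs, a weak association that holds across these partly overlapping data sources. It accounts for only about 1 to 4 percent of the variance in ranks, so it predicts little for any one protein. It does not show that connectivity causes heavier regulation, and claiming a relationship independent of UTR length or publication count would require adjusting for them.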